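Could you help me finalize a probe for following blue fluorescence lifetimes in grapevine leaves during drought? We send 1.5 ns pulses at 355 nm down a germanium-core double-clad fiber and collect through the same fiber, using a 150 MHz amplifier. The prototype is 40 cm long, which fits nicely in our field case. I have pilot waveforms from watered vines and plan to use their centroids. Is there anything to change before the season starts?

The most useful change is to lengthen the fiber to about 1.6 m. Ultraviolet light makes its core fluoresce in the same bands as your leaves, so filters will not help. Extra fiber sounds as though it would add background, but with a cladding launch, the glow comes mainly from the input end as an early burst.

Leaf emission follows one round trip later, about 10 ns per meter of fiber. Your present 4 ns gap lets the pulses merge, making lifetimes too short. At 1.6 m you get about 16 ns.

1. Align into the inner cladding, keeping light out of the core as far as possible.
2. Record water and then a leaf. The later pulse seen only with the leaf is your signal.
3. Subtract the constant baseline and gate from the valley before that pulse through five to seven lifetimes.
4. Calculate τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I. Obtain t₀ from a reference dye's gated centroid minus its known lifetime, using the new fiber.

Experience with this approach is limited, so confirm that water reads flat inside the gate before going into the field.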